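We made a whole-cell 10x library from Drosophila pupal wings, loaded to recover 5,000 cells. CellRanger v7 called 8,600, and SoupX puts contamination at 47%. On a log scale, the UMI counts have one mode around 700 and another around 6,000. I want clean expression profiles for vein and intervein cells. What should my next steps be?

Most people would run `adjustCounts` now, but that risks stripping real expression. Your extra 3,600 calls are probably largely empty droplets or damaged cells, which can exaggerate contamination severalfold.

Instead, repeat CellRanger with `--force-cells=6000`, a fifth above your target. You want a remnant of the lower mode as evidence that the good cells are included, so go higher if none remains. Next, drop barcodes below the valley between the modes, unless they have their own markers. Recluster and re-estimate with the entire raw matrix. Correct only when neighboring caps give similar values.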